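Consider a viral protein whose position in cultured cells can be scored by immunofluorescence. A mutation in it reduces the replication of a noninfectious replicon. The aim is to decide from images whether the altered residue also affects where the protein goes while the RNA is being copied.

Each image reflects the mutation, replication level, protein abundance and expression system. Comparing with wild type changes the first three together. Switching to plasmids changes the fourth, and some hepatitis C NS5A mutants cluster from plasmids but not in replicons. Isolating the mutation therefore requires holding the other three steady, using unrelated mutants with equally reduced replication and protein. Since outcomes vary across labs, establish that comparison in your own replicating cells. Image them blind beside your mutant and wild type, and accept specificity only when your mutant alone moves.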